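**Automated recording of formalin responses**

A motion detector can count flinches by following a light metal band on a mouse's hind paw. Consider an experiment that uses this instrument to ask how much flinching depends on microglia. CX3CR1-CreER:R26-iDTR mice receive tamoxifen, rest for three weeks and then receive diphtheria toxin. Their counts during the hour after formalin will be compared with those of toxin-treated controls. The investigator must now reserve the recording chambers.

Reserve them for day 3, taking the final toxin injection as day 0, and give formalin that day. Despite the three-week rest, the toxin kills dorsal root ganglion macrophages, which can also promote pain. Day-1 counts would probably reflect both losses. By day 3, ganglion macrophage numbers have rebounded while spinal microglia remain scarce.

Evidence for this interval is limited, so stain the recorded animals: Iba1 should be sparse in dorsal horn and normal in ganglia, with normal F4/80 counts in paw skin. Fewer late flinches with intact early flinching cannot establish selectivity, because macrophage depletion can do the same.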